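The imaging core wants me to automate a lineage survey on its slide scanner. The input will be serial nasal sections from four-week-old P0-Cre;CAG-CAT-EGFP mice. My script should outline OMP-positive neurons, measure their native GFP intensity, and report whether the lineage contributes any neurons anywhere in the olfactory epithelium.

Each intensity depends on recombination, expression and surviving fluorescence, so scanning more cells won't validate a zero. This readout misses neurons that amplified ROSA26-lacZ staining finds, whether through silencing or faintness being undecided.

Labs report different outcomes, so I'll compare native and antibody-amplified GFP on our slides. Early ubiquitous Cre could confirm expression, though any late driver would also need recombination tested at its own stage. Before reporting absence, I'll obtain P0-Cre;ROSA26-lacZ sections, stain for OMP and tyramide-amplified β-galactosidase, and scan them with thresholds from Cre-negative tissue.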